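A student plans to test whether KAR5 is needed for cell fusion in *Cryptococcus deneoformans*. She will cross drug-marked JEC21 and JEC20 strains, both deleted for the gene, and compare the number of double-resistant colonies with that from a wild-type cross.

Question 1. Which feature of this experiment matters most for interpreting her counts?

Both parents lack a nuclear fusion gene. In this cross, that cuts colonies to about a third, although joined cells fuse about normally.

Question 2. What should she measure?

She should label one parent fluorescently and, after 24 hours on V8, score about 100 tube-joined pairs per cross for signal in both cells, including wild type.

Question 3. What may she conclude?

Normal mixing would leave open whether pairs are scarcer or products are lost later. She should claim that joined cells fail to fuse only if mixing decreases.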